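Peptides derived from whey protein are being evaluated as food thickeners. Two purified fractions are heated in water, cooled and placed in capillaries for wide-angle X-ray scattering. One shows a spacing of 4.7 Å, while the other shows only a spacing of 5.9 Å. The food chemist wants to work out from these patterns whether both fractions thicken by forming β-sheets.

Start with interference. Waves scattered from successive lattice planes reinforce when q = 2π/d, where d is the plane spacing. In an oblique lattice, that spacing need not equal the distance between neighbors. Strands can therefore remain about 4.8 Å apart without a reflection there, so its absence cannot exclude β-sheets. Stacked sheets supply another repeat, which could be 5.9 Å despite the customary 8–12 Å, although this assignment is unproven. To decide, seek a narrow infrared band near 1620 cm⁻¹ in matched, trifluoroacetate-free D₂O samples, and fibrils by cryo-electron microscopy.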